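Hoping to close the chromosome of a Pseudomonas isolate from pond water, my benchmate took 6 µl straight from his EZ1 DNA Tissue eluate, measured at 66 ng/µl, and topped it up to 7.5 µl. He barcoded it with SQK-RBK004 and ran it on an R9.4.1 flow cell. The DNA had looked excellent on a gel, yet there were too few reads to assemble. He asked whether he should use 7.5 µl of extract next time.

Those 6 µl were EZ1 buffer, three times the volume above which it is said to inhibit rapid library preparation, perhaps owing to sodium azide. Adding more could make matters worse. He should repeat with 2 µl of eluate and 5.5 µl of water, without cleanup. The resulting 132 ng misses the 400 ng target, but around 125 ng can be enough for a closed chromosome. Because the inhibition remains unconfirmed, running his original volume under a second barcode would help check the diagnosis.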